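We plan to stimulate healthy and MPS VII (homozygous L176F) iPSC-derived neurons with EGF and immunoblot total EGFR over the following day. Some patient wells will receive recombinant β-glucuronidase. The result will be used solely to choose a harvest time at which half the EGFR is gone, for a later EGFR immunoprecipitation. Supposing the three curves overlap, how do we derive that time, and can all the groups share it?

Start from what produces a band. Within the linear range of detection, its background-subtracted intensity is proportional to the amount of EGFR per unit of protein, multiplied by the protein loaded.

1. Remove the loading term. Divide each EGFR band by its lane's total protein signal, and call the result N(t).

2. Remove the detection factor. Samples on one blot share it, so R(t) = N(t)/N(0) is the fraction of starting receptor present at time t.

3. Confirm that the fall depends on ligand. Calculate R(t) for wells without EGF too. It should stay near 1 while the stimulated values drop.

4. Find the halfway point. Take the neighboring times t1 and t2 whose fractions R1 and R2 lie above and below 0.5. Linear interpolation gives t = t1 + (t2 − t1) × (R1 − 0.5)/(R1 − R2). Add samples between them if the gap is wide.

5. Repeat the calculation for each group in independent differentiations, and compare the differences between groups with the scatter between repeats.

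Every term in this derivation belongs to EGFR, so the answer describes that receptor alone. This becomes a problem when someone uses it to declare degradation intact or a treatment ineffective. In 2D cultures of these patient neurons, EGFR falls normally while ligand-induced loss of the coxsackievirus and adenovirus receptor (CAR) fails, and enzyme replacement corrects that failure. Either broad claim would call for CAR blots in all three groups.

Here the number only schedules an EGFR immunoprecipitation. The receptor being measured is the one you need to know about, and its curve is valid whatever makes CAR behave differently. Overlap is also what you should expect, with or without enzyme. Run the usual controlled EGFR time course and, if the curves agree, use one harvest time for all three groups.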